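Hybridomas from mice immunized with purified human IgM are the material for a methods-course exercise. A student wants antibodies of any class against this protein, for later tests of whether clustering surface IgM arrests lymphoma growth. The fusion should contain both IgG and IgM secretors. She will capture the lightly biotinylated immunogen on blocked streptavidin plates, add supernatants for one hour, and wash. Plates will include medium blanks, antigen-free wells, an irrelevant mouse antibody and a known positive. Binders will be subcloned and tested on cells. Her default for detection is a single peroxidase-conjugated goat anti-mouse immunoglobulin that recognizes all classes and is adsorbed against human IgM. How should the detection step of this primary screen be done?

The screen must find antibodies of any class that bind human IgM, so detection needs to register both mouse IgG and mouse IgM while ignoring the antigen.

The first risk is that the antigen is itself an immunoglobulin, which an anti-mouse reagent could bind in every coated well. Adsorption against human IgM addresses this, and medium blanks on captured antigen will expose any residual binding. Adsorption could also remove some reactivity towards mouse μ chains, but antibodies to mouse-specific determinants remain, and the conjugate is stated to recognize all classes.

A single conjugate will not give equal signals for equal affinities, because pentameric IgM gains avidity and secretion rates vary between wells. That would matter for ranking clones by absorbance, but the decision here is only whether a well contains a binder. Separate IgG and IgM conjugates would add work without changing that decision. Nor does the later experiment require choosing a class now, since both bivalent IgG and multivalent IgM can cluster surface IgM.

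Free biotin in the culture medium could compete for streptavidin. However, the antigen is captured before supernatants are added, and the complex dissociates too slowly for substantial loss in one hour. Light biotinylation should leave most epitopes available, while antibodies that stick to streptavidin or blocker will appear in the antigen-free wells.

Finally, some binders may recognize features of secreted IgM that are absent from the lymphoma receptor, such as the J chain. No choice of secondary antibody would distinguish these, and the planned cell tests will remove them.

Detection should therefore proceed as proposed, with the single peroxidase-conjugated, all-class goat anti-mouse immunoglobulin adsorbed against human IgM.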